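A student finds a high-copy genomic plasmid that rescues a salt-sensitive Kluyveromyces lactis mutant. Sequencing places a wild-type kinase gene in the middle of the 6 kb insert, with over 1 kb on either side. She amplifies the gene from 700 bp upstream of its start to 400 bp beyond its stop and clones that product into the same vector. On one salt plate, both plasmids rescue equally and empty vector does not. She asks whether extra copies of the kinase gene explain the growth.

Question 1. When can a library plasmid and its subclone both give a false impression of dosage suppression?

Answer. This can happen when the insert ends inside the gene, so that translation adds vector-encoded residues, and the subclone carries a tag on the same end. Both then produce altered proteins, which may rescue even though the normal protein cannot. In that situation, one translates across the junction and tests the complete gene without a tag.

Question 2. Could either of her plasmids be making such a protein?

Answer. No. The gene sits more than 1 kb from each junction, so translation finishes at its own stop codon. Her subclone is an uninterrupted piece of genomic DNA that keeps that stop and adds nothing to the protein.

Question 3. What should she conclude and do next?

Answer. She should report ordinary dosage suppression under these salt conditions. The subclone shows that the gene is sufficient, and the empty vector excludes the backbone. She needs no additional tail constructs and can move on to studying how the kinase improves growth.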